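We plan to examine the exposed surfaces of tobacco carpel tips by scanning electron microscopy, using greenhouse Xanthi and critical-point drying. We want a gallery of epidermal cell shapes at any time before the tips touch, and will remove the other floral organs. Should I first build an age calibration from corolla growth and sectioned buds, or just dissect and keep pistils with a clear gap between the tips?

Best answer: Selecting on a feature that lasts for days can cause trouble when it stands in for something else that changes in the meantime. With tobacco, people take unfused carpels to mean that the anthers have no tapetum, although under short days the inner tapetum appears about two days before fusion.

That mistake requires an inference from what you see to something you can't see, and you aren't making one. You want carpel tips that have not touched, and a clear gap shows exactly that. Neither the bud's age nor the state of its anthers enters into your claim, so a calibration would add nothing to it.

Use your second approach. Dissect the buds, keep the pistils whose tips are plainly apart, and fix, dry and coat them in the normal way.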